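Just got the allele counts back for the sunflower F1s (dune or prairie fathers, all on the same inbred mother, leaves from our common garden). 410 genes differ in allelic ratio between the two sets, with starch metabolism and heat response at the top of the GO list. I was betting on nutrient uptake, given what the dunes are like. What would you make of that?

My first suspicion is that the two sets were sampled at different times or temperatures. Starch genes swing through the day, heat genes respond within minutes, and allelic ratios can shift with them because alleles differ in responsiveness. A common garden doesn't protect you if one set was picked first or grew in its own patch.

Plot the ratios against collection time and position within each set, and check total expression of clock genes such as LHY and TOC1 and the small heat shock proteins. If the sets overlap in time, add it as a covariate and see what survives. If they don't, resample six to eight plants per set in alternating order within an hour, freezing on the spot.

If collection was already interleaved, cis-regulatory divergence becomes a good reading, and heat tolerance is plausible on open sand. Check that it holds across fathers at shared SNPs, and whether hits cluster in the large inversions separating the ecotypes, since linked genes can inflate a GO term. Use only testable genes as the background.

Your nutrient bet is still alive, because uptake happens mainly in roots and the differences may only show in poor soil. Roots from these F1s under low and normal nutrients would be the fair test.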